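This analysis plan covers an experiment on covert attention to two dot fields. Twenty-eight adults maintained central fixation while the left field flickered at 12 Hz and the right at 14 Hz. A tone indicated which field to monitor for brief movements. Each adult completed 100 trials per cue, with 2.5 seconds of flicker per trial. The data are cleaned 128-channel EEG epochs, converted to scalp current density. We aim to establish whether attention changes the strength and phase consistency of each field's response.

All electrodes will enter the attention contrast. Although flicker responses usually peak contralaterally, their modulation can lie ipsilaterally. Restricting analysis to the strongest electrodes could therefore miss it, even if they were chosen with conditions pooled. Support for ipsilateral effects is limited, and contralateral gain also occurs, so neither hemisphere will be favoured.

1. We will remove the opening 0.5 seconds, then detrend and Fourier transform the remaining two seconds, which contain whole cycles of both tags.

2. With F denoting one condition's single-trial complex coefficients at a tag, we will calculate evoked power as |mean(F)|² and inter-trial coherence as |mean(F/|F|)| at every electrode.

3. Each participant will contribute four attended-minus-unattended maps, one per field and measure.

4. We will define about seven neighbours per electrode from the montage and verify that connections cross the midline.

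5. The primary analysis will be a cluster-based permutation test. Paired t-values will be thresholded at p < .05, and adjacent values sharing a sign will be summed. In each of 5,000 permutations, every participant's entire difference map will receive a random sign, and the largest absolute cluster sum will be stored. A single test would require an observed absolute sum above the 95th percentile of these values. Bonferroni correction for four tests raises this to the 98.75th.

6. To compare measures, we will convert power to amplitude, average within each cluster, and calculate (attended − unattended)/(attended + unattended). Because selection inflates this index, each participant's electrodes will be defined from the other 27.

7. Attended, unattended, and difference maps will appear together. A difference resembling the response is consistent with pure gain, whereas a displaced one suggests altered topography.

8. We will inspect bins around the tags, particularly 12 Hz, because spontaneous alpha is stronger ipsilateral to the attended side. A stimulus-driven effect should form a narrow peak at the tag.

Clusters will not be interpreted as exact boundaries or cortical sources.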